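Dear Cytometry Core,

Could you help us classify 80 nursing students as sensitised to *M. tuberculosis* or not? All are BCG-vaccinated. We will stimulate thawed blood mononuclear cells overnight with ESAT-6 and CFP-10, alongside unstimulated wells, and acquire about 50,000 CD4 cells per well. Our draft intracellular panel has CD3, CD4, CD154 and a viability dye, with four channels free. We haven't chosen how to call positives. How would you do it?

Dear colleague,

Vaccination is the usual concern, but BCG lacks both of your antigens.

What catches our eye is that the classification would rest on one activation marker, which cells can display without added antigen. A small difference between two sizeable counts is unreliable, and the control well cannot correct for non-specific effects of stimulation itself.

With your cell numbers, a CD154 background of 0.5% would leave about ±0.09 percentage points of counting error on the difference. Unsensitised students could easily be labelled positive. Overnight CD154 responses can also be common in people negative by interferon-gamma release assay (IGRA), for reasons still unresolved, although not every laboratory finds this.

Background-subtracted CD154 may therefore greatly overstate sensitisation, and we would make the call on cytokines. Put IFN-γ, TNF and IL-2 in three free channels and gate CD4 cells expressing any of them. We will compare positive and total counts between each student's wells by one-sided Fisher's exact test with Benjamini–Hochberg correction. A responder must reach both a false discovery rate of 0.01 or less and at least threefold background. Cells with CD154 alone get their own column. Please also send vials from known IGRA-positive and IGRA-negative students, so we can check whether each readout tells them apart.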